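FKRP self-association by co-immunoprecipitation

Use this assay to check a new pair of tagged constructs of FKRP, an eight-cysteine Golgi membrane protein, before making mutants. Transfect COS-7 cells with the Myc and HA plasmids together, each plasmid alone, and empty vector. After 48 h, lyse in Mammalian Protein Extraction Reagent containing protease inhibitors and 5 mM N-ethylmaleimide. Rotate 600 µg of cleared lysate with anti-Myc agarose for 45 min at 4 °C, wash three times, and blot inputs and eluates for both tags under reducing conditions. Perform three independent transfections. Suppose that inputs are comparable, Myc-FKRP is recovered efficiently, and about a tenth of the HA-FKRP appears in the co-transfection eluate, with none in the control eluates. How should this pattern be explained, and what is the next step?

Anti-Myc agarose captures Myc-FKRP, so HA-FKRP should survive the washes only if it is associated with the bait. The HA-only sample tests for sticking to the resin, and the Myc-only sample tests for cross-reaction on the HA blot. A protein with eight cysteines could form artificial disulfides once cells are broken, but N-ethylmaleimide in the lysis buffer rapidly caps free thiols, making this an unlikely source of the signal.

Recovery of about a tenth is reasonable. Even with equal expression and complete, random dimerisation, only about half of the HA-FKRP would have a Myc partner, and unequal expression between cells and washing losses lower the yield further.

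The pattern is therefore explained by FKRP self-association, with both tagged constructs able to enter the same complex. The assay does not specify the number of subunits or whether disulfides join them. Proceed to make the mutants, and run this wild-type pair alongside them each time, comparing co-precipitated HA signal after normalising to recovered Myc-FKRP and checking that HA inputs match.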